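Even with a cytometer's ultraviolet laser switched off, the inhibitor trans-Ned 19 can brighten cells in the green reporter channel. Negative cells then cross a threshold set without the drug. Treating reporter-free cells with each dose exposes the false signal. In general, something introduced to do an experiment can supply part of its readout.

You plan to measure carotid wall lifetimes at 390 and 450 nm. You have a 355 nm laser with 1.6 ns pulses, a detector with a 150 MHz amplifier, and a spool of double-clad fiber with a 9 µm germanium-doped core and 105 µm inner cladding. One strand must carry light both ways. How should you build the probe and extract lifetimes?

One of your tools is exposed to the excitation, and anything it emits in band will be assigned to the specimen.

- The glowing drug corresponds to the doped core.
- The reporter corresponds to the artery.
- Treated reporter-free cells correspond to the probe in saline.
- False positives correspond to falsely short lifetimes, since fiber light arrives first.

Drug and reporter light reach the cytometer together, but the fiber offers a way out. When 355 nm light is launched into its cladding, fluorescence comes mainly from the launch end, probably because light entering the core is quickly absorbed. Tissue emission lags by the round trip, about 10 ns per meter.

Cut about 1.6 m and launch into the inner cladding, avoiding the core as far as possible. Identify the pulse that appears with tissue but not saline, and gate from the valley before it through five to seven lifetimes. Subtract the constant baseline, take the centroid, and subtract the instrument delay, calibrated in each channel with a known dye.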